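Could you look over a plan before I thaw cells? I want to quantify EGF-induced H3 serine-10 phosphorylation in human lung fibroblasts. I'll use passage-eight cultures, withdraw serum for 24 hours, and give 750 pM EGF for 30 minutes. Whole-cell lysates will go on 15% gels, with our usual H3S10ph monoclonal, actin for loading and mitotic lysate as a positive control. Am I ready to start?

What catches my eye is that one antibody has to speak for every form of your target. If some forms have an obstructed binding site, they vanish from the count while the others stain beautifully. In fixed brain, GFP staining can light up neurons yet overlook astrocytes that also express it, probably because fixation masks the protein.

Your possible mask is dimethylation of lysine 9, right beside the phosphate. Many H3S10ph antibodies can't tolerate it, and in starved fibroblasts that is where the detectable EGF increase can lie. You could get an excellent positive control, flat experimental lanes, and a false negative. Not every lab finds the same, so see whether it holds for your cultures.

Before starting, add an H3K9me2S10ph antibody as your main probe. Dot unmodified, K9me2, S10ph and K9me2S10ph peptides onto nitrocellulose at 0.5 and 1 µg, and accept it only if it picks out the dual mark alone. Keep your monoclonal on a parallel blot, block with BSA, and find each antibody's linear range. Make sure cell cycle profiles match, then calculate a separate fold change for each mark.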